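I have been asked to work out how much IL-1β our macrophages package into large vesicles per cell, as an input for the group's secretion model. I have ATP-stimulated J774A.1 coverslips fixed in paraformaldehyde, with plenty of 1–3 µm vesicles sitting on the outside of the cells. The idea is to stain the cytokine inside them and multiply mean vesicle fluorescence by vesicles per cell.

Any vesicle I wash away shrinks that product. Even 0.01% SDS with 0.004% Triton X-100 can detach them after fixation, so our usual 0.1% Triton is out. I'll permeabilize with 0.0015% SDS and 0.0006% Triton in PBS for 8 minutes at room temperature, wash once gently, and omit detergent afterward. I could still lose about half, so the model gets a lower bound. Because that fraction is only approximate, I'll check my retention by dividing transmitted-light counts per cell after staining by counts taken beforehand.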